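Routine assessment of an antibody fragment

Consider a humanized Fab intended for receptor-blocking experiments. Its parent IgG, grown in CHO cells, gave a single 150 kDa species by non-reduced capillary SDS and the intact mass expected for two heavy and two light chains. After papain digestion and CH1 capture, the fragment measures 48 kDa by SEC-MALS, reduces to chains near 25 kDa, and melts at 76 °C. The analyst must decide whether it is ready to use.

Accept the material as Fab and proceed to the usual binding assay, checking the gel for residual IgG as after any digest.

These measurements are ambiguous when Fd and light chain are co-expressed, because some humanized heavy chains bypass BiP retention and emerge as homodimers with Fab-like capture, size and stability. This fragment, however, was cut from IgG whose purity and chain composition were already verified. Each arm held one heavy and one light chain, and papain leaves that pairing intact. No further pairing analysis or heavy-chain-only transfection is needed.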